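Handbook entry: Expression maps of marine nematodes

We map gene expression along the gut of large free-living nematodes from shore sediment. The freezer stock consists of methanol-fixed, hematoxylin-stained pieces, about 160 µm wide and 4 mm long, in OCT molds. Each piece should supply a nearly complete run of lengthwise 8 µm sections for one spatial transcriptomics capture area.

Most people would first square the block face to the blade. That leaves the worm at whatever angle it froze. Full-length sections number about (diameter − length × tan(tilt))/thickness, so one degree reduces our 20 to 11. Re-embed it as follows.

1. Freeze plain OCT on the chuck and cut it flat, because a surface made by the blade parallels every later cut.
2. Lock the head angle and mark the chuck's rotation to preserve that plane.
3. Free the cold piece from its old OCT, since leftovers would prop it up.
4. Lay its entire length against the bed, softening it slightly if bowed. This contact is what levels the worm.
5. Add a little chilled OCT and freeze at once, so the bed does not melt.
6. Retract the head, reseat at the mark, and let the temperature settle. Collect from the first tissue, as there are few sections to spare.

Evidence on section quality and RNA preservation is limited. Practice on spares, comparing RNA integrity with and without re-embedding.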